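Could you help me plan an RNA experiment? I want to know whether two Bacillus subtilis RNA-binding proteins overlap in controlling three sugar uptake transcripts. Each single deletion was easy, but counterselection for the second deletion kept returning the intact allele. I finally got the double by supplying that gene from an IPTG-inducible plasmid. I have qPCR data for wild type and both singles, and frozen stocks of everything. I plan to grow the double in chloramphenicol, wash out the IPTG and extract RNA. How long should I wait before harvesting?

Your only evidence that these cells need the plasmid is that you needed it to build them. Biased recombination or a slight growth disadvantage can keep a viable mutant from appearing after counterselection, so try removing the plasmid before you schedule a washout.

This matters because an uninduced promoter can leak enough protein to make the double resemble a single mutant. Chloramphenicol and plasmid burden could also push your transcripts in either direction.

1. Keep a frozen reference of the strain as it is now.
2. Start several independent cultures in rich broth without chloramphenicol or IPTG. Dilute them 1:1,000 daily, about ten generations, for several days. Passage wild type carrying the plasmid as a control.
3. Plate for single colonies at every transfer, and replica plate with and without chloramphenicol. Save the earliest sensitive clones.
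4. Confirm plasmid loss and both deletions by PCR. Include primers inside the supplied gene to catch a surviving copy.
5. Sequence the genomes of the parent, the plasmid-bearing double and the cured clones. A mutation picked up during construction will be in every clone, so matching behavior cannot rule one out.
6. If another gene is mutated, supply it intact, confirm its expression and measure growth. Poorer growth suggests suppression, while no change argues against a loss-of-function suppressor. Also disrupt it alone in the parent and measure your three transcripts. Report the full genotype.
7. Harvest RNA from the cured double, both singles and wild type, all plasmid-free and grown together without either additive. Record their growth curves.

Return to the washout if the double keeps a plasmid that the control readily loses, or if cured clones are very sick or rely on suppressors. Then measure the remaining protein and call the cells depleted. Experience with this approach is narrow and lacks a direct comparison with depletion, so your own passages must settle whether this mutant is viable.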